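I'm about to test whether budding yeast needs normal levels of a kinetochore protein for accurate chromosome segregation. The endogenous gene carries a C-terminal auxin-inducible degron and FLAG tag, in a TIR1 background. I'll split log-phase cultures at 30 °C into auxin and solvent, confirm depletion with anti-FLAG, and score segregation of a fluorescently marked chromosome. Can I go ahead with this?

Notice that your measure of normal comes from a strain in which this very gene has been rebuilt. Adding a control element may change abundance while the trigger is still absent. Since both halves of a split culture share that change, comparing them won't expose it.

Your solvent culture might therefore start high or low, and anti-FLAG can't compare it with untagged yeast. If it starts high, auxin could leave an ample supply, and accurate segregation would falsely suggest that little is needed. If it starts low, the control may already be impaired. In malaria parasites, a different knockdown cassette, HA-glmS, can more than double expression simply by being inserted. The cause is unknown, so for your degron this is only a suspicion.

You can settle it by including the untagged TIR1 parent with the same chromosome marker. Grow it and independent tagged isolates, each with auxin and solvent, in at least three biological replicates. Score segregation in all four conditions, and measure the protein with an antibody to its native portion or by targeted mass spectrometry. If untreated tagged cells match the parent, your original comparison stands. Otherwise, express every level as a fraction of the untreated parent's, and claim tolerance of depletion only if the auxin-treated level is well below that.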